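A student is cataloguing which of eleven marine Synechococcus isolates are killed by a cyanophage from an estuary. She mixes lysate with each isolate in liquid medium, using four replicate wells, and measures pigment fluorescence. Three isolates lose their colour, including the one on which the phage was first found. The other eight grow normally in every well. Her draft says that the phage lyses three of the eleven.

**Do her replicates and positive control establish that count?**

They establish it only for her liquid assay. Some hosts show lysis only in soft agarose, and replicate wells would all miss it. A highly susceptible isolation host can lyse in either format and give no warning. This happens with Ostreococcus viruses, although its frequency there cannot be assumed for cyanophages.

**What should she do next?**

She should test all eleven isolates in liquid and on plates together, with the same lysate, starters, light and temperature. A starting recipe is to embed exponentially growing cells in 0.15% agarose, spot 3 µl twice, and inspect after seven days, while following the wells for about fifteen. She keeps the wells because lysis occasionally appears only there. If an isolate cannot grow in agarose, she varies the liquid dose and limits her claim accordingly.

**How should she handle clearing seen only on a plate?**

She repeats with diluted lysate, since a concentrated spot might clear without phage replication. Separate plaques at high dilution indicate propagation. She reports both outcomes and calls a repeatable difference assay-dependent.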